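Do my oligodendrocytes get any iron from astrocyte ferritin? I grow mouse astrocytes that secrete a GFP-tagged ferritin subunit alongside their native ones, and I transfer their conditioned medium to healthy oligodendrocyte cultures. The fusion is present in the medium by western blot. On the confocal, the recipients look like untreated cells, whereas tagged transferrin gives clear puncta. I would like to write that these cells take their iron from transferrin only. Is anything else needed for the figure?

Best answer: That sentence could dismiss a real iron source. Divide tags per carrier by iron atoms per carrier. Singly tagged mammalian transferrin gives 1:2. A ferritin cage with a few tags and up to 4,500 atoms gives roughly 1:1,000, so the same delivery could look hundreds of times dimmer. GFP might also obstruct receptor binding, which antibody amplification cannot fix. Neither explanation is established, so measure whether iron arrives.

1. Change the recipients, which matters most. Well-fed cells have no shortage to correct. Pretreat with an iron chelator, wash it out, and confirm that the cells remain viable and endocytose normally.
2. Collect medium from untagged astrocytes that were either iron-loaded or iron-depleted, washing them before conditioning to limit carryover.
3. Culture the starved recipients in each medium and in unconditioned medium. Add iron-loaded transferrin to separate wells as a positive control. Try 24–48 hours, and let the controls determine the final duration.
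4. Measure transferrin receptor mRNA by quantitative PCR. It rises during iron starvation, so a fall relative to unconditioned medium indicates rescue. Confirm this with an iron-dependent function, such as aconitase activity.
5. Test free ferric ammonium citrate and transferrin-depleted conditioned medium, verifying the depletion. Remember that serum and many supplements contain transferrin.
6. Include starved cells with impaired vesicle trafficking. They should resist rescue if delivery needs that machinery, even if they accumulate label.
7. Compare purified loaded ferritin with iron-free ferritin, heat-denatured loaded ferritin, free iron and buffer. Intact loaded protein should work best.

Ferritin is implicated if rescue needs iron-loaded donors, persists without transferrin, and is not matched by free iron. The approach comes from fly glands, so validate it in your cells with the positive control. It remains indirect, leaves other carriers possible, and does not prove that healthy oligodendrocytes endocytose ferritin.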